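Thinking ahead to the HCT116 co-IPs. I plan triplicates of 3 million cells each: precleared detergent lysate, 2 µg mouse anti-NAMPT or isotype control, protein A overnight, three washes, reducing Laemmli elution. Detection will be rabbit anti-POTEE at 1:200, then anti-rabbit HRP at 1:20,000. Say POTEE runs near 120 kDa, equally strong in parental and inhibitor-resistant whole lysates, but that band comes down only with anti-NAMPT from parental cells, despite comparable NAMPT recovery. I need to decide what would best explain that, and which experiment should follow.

Equal POTEE inputs and comparable NAMPT recovery would remove the two simplest explanations, namely less prey or less bait in the resistant samples. The clean isotype control also argues against POTEE simply sticking to beads or IgG.

I would consider whether the band could be antibody, since incompletely reduced IgG can run in that region. But you are eluting under reducing conditions and detecting a mouse IP with rabbit reagents, and the same 2 µg of antibody goes into both cell lines' tubes. An IgG band should appear in the resistant lane too, so it doesn't explain your pattern.

A more plausible influence is residual inhibitor, if you maintain the resistant cells in drug. Exposure could alter NAMPT or its complexes reversibly, and a washout alongside briefly treated parental cells would reveal that. The band's exact identity is a smaller concern. POTEE closely resembles paralogues such as POTEF, which the antibody may also recognise. That could change the partner's name, but the difference in association would remain. Cross-reaction with ordinary actin would appear near 42 kDa.

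The best explanation is that NAMPT associates with POTEE, directly or through a complex, and that this association is weakened in resistant cells. Because resistance to these inhibitors often arises through NAMPT mutations, an altered NAMPT protein is the leading candidate. Sequence NAMPT from both lines, then, if you find a variant, express tagged wild-type and mutant protein at matched levels in both backgrounds and repeat the IP through the tag, off drug. If loss of POTEE follows the mutant, the substitution is responsible. If it follows the resistant background, or there is no mutation, look for altered modification, localisation or a bridging partner by IP and mass spectrometry. Whether losing the association contributes to resistance would then need a separate functional test.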